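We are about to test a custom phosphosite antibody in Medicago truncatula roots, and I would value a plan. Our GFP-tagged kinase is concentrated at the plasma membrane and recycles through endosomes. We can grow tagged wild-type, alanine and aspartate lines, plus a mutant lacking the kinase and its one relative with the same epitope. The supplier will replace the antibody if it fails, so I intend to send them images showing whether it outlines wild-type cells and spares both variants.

Those images alone could make you return a good reagent. With overexpressed YFP–D6PK in Arabidopsis roots, the phospho-S310/S311 antibody outlines cells carrying the aspartate mimic, leaves wild-type membranes blank, and stains wild type once brefeldin A has internalized it. Your kinase need not behave alike, but its recycling makes this a sensible place to begin.

Incubate tagged wild type in 10 µM brefeldin A for 30 minutes, with a solvent-only set beside it, and confirm that GFP moves inward in Medicago. Treat the double mutant identically. Stain everything together, then measure whether antibody and GFP colocalize more strongly after treatment.

Also run wild-type, phosphatase-treated, alanine and aspartate proteins on one blot. Your antibody may ignore aspartate, in which case that line remains a useful negative. If it binds, staining of that line demonstrates detection only.

Keep the antibody if binding depends on phosphate and treated wild type gains GFP-matched internal staining that the double mutant lacks, even if it never outlines an untreated wild-type cell.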